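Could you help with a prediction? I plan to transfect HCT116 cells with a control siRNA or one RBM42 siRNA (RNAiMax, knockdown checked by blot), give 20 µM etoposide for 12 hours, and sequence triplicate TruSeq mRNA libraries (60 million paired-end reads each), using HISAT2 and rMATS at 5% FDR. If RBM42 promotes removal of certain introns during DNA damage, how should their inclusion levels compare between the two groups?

I start with what the inclusion level measures: for a retained-intron event, it is the estimated fraction of transcripts that still contain the intron. If RBM42 helps remove that intron, depleting it should leave more unspliced RNA relative to spliced RNA. Both groups receive lipid, siRNA and etoposide, so I need to ask whether anything else fails to cancel.

My first thought is poly(A) selection, which misses nascent transcripts, while RNA decay removes some retained forms before I can count them. These losses should be broadly similar in both groups, but they need not cancel in a difference between fractions. If only a tenth of the retained RNA is captured relative to spliced RNA, a true rise from 10% to 30% appears as roughly 1% to 4%. That could hide some targets, but it preserves the direction. A reversal would require knockdown to speed the loss of retained RNA by more than it increases its production, and I see no reason to expect that generally.

I also wonder whether the two groups experience the same damage response. Knockdown, or an off-target effect of the single siRNA, could alter p53 signalling or cell-cycle state and shift splicing indirectly. That could explain individual hits, so I would want a second siRNA or rescue before assigning them to RBM42. It is unlikely to systematically reverse the response of introns that really depend on it.

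I therefore expect higher inclusion of the affected introns in RBM42-depleted cells than in controls, with most other introns changing little. In the rMATS retained-intron output, IncLevelDifference is sample 1 minus sample 2, so these events will be positive if knockdown is entered first and negative if control is first. Showing that the dependence is specific to DNA damage would additionally require both siRNA groups without etoposide.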